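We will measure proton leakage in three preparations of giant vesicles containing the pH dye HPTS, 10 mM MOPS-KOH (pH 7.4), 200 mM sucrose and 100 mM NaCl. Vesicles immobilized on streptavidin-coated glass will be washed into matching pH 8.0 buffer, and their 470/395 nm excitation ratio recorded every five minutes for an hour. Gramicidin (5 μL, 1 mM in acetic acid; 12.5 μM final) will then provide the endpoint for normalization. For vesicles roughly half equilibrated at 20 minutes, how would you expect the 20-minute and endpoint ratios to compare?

The comparison depends on the endpoint being pH 8.0, so it is worth checking what goes in with the gramicidin. Diluting 5 μL of 1 mM stock to 12.5 μM implies a 400 μL well. If the solvent is neat acetic acid, about 17.4 M, you are adding roughly 87 μmol of acid, or 220 mM. Against that, 10 mM MOPS supplies 4 μmol of buffer, of which about 3.5 μmol can accept protons. The acid exceeds the buffering capacity about 25-fold and will take the bath to roughly pH 3.4. Even a 10% acetic acid stock would overwhelm it and give a pH near 4.6.

The vesicle interiors won't be protected. Uncharged acetic acid crosses bilayers within seconds, and gramicidin conducts both protons and the sodium needed to balance charge. HPTS has a pKa near 7.3, so it will become almost completely protonated, losing nearly all its 470 nm excitation while remaining bright at 395 nm.

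At 20 minutes, by contrast, half-equilibrated vesicles will be near pH 7.7. Roughly 70% of the dye will be deprotonated, compared with about 55% at the start and 83% at a true pH 8.0 endpoint.

The 20-minute ratio will therefore be far higher than the endpoint ratio. You will see a gradual rise over the hour, followed by an abrupt collapse to well below the starting value when gramicidin is added. Normalizing between the start and that endpoint would give a negative fraction instead of about 0.5. Make the gramicidin stock in ethanol or DMSO, include a solvent-only addition, and confirm that the bath stays at pH 8.0. The 20-minute ratio should then lie below the endpoint, roughly halfway up from the start, with conversion to pH through a calibration curve giving the more accurate fraction.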